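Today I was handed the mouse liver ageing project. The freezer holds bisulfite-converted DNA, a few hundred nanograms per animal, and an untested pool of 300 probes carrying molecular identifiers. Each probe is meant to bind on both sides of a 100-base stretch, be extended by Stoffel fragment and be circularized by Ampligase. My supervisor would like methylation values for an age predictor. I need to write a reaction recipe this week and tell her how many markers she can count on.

My instinct is to set dNTPs above the Km, but what I need is correct circles outcompeting empties and chimeras. In this chemistry, raising dNTPs can reduce inserts, so I will start at 5–50 nM.

Could I run out? About 35,000 genomes × 300 targets × 100 bases is under 2 fmol, and 25 µL at 5 nM contains 125 fmol. Supply is ample.

I will use 100 ng of DNA and 25 pM per probe, denature, anneal for an hour each at 54 and 50 °C, add preheated fill mix and leave it for 16 hours at 50 °C.

Reports from other labs are mixed, and I cannot assume this transfers to mouse. I will therefore sequence the whole pool at 5, 50 and 500 nM, at both 50 and 53 °C. Library yield includes empty circles, so I will shortlist by insert fraction and decide by targets covered. Then I will deduplicate and compare with pyrosequencing.

I should warn her that only around 150 markers may be usable. If her predictor requires all 300, I will propose multiplex amplicons.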